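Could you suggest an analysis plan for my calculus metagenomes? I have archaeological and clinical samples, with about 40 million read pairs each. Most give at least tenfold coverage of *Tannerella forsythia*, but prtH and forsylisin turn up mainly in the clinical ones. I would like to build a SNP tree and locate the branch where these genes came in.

Find out which species you have first. Archaeological calculus often holds *Candidatus* Tannerella abscondita, which lacks both genes yet maps well to its sister *T. forsythia*, creating an apparent gain of virulence.

Assemble and bin your samples individually, de novo. Cluster the good bins with ancient and modern genomes from throughout the genus at 95% average nucleotide identity, and check that the clusters are clades. Then pick references and redo SNPs and gene frequencies per species, confirming absences with reads. Pursue the gain only if it persists within one species.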